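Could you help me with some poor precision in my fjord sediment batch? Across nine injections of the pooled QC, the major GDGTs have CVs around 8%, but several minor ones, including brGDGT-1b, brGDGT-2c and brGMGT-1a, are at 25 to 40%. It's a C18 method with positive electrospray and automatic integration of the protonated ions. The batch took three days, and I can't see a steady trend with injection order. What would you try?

I'd suspect integration first, then low signal. With the major peaks at 8% and no trend, the batch is probably sound and may only need reprocessing.

1. Overlay the nine QCs and reintegrate those peaks by hand with consistent boundaries. Since brGDGT-1b and brGMGT-1a share m/z 1019.994, the software may be switching between them. Depending on the method, brGMGT-1a can also form a double peak just after brGDGT-1a, so the software may take one half or both. Include both if MS/MS shows they lack the alkyl chain loss typical of brGDGTs. If CVs improve, set separate, narrow retention windows covering each whole compound and reprocess everything.

2. Plot CV against peak area. A smooth rise as area falls points to the quantification limit. Look for signal-to-noise above 10 and at least ten points per peak, and widen the mass window slightly if traces have dropouts.

3. Sum the protonated, ammonium and sodium ions. Residual salt can shift their proportions erratically, so this should help if the adduct ratios jump between QCs. Leave out traces that only add noise.

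4. Group the QCs by day, vial and preceding sample. Steps suggest eluent changes or poor redissolution, while highs after rich samples suggest carryover and call for a longer isopropanol wash.

If reprocessing fails, inject a threefold more concentrated QC five times, or use SIM, and rerun key samples if that helps. Flag anything still above 30% as semiquantitative. Also calculate your final indices for each QC, because those dominated by major peaks may already be precise enough.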